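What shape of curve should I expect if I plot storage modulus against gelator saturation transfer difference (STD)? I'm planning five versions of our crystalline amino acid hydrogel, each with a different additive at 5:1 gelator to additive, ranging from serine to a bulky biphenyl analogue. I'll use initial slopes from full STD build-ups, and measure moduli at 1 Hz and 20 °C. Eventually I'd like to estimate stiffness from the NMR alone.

Best answer: Relaxation bias is the standard objection to comparing STD values, and your initial slopes already limit it. The larger problem is asking one number to describe a solid that is free to change both its quantity and its turnover. Without a constant population of sites, opposite structural changes can move an exchange signal the same way.

One of your additives might leave more gelator dissolved, reducing STD and softening the gel. Another might merely touch the surface, reducing STD with little mechanical effect. A third might enter the fibres and stiffen them, yet also reduce STD, probably because gelator is held longer. The biphenyl compound could do this despite its bulk, even while showing exchange, though aromatic additives needn't always stiffen. A calibration equating low STD with softness would get that gel backwards.

So don't expect a usable curve. Gelator STD means something only beside dissolved gelator concentration and evidence of incorporation. For each gel and a control with equal gelator, wait for steady intensities, integrate fully relaxed proton spectra against a coaxial standard, and calculate the solid fraction as 1 − visible/total concentration. Add wet-gel carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra. Then group the additives as incorporated (their own STD plus broad CP/MAS peaks), probably at the surface (weak STD, no peaks) or probably dissolved (neither). Compare your measured moduli with those groups and solid fractions, allowing that differences around 10% may be noise.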